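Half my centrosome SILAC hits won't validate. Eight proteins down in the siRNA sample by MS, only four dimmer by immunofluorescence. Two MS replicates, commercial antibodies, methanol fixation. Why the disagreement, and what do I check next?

Four out of eight is a reasonable yield from two replicates, and the others aren't necessarily false. MS measures what survives centrosome purification, whereas immunofluorescence measures accessible epitope in the cell.

I'd first suspect weak MS calls, which are also the quickest to check. Look for at least two or three unique peptides agreeing in both replicates, and renormalize to core centriole proteins that your target shouldn't affect, since poorer recovery pulls all centrosomal proteins down. Add a third replicate, with labels swapped if you haven't done so. Unlabeled contaminants and incomplete incorporation can both mimic a decrease when the knockdown is heavy.

Next comes the imaging. Nonspecific centrosome staining is common, especially with rabbit polyclonals, so knock down each of the four proteins and confirm that its spot fades. A 30% drop is also easy to miss. Measure background-subtracted, unsaturated intensity in about 100 cells per condition across three experiments, locating centrosomes with an independent marker. Methanol suits most centrosomal proteins, but try formaldehyde if staining is weak, and use an endogenous tag if the antibody fails.

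If both measurements hold up, the proteins may still reach the centrosome but bind more loosely and wash off during purification. Test this by extracting with 0.1 to 0.5% Triton in PHEM buffer for 30 to 60 seconds before fixation. A drop that appears only after extraction supports weaker anchoring. Alternatively, the loss may be from copurifying centriolar satellites, which PCM1 costaining will help reveal.

Check cell cycle profiles too. Pericentriolar material grows toward mitosis, so a G1 arrest can lower bulk ratios while stage-matched cells look identical. If the profiles differ, compare synchronized populations.

At the bench, I'd start by blotting lysates and centrosome fractions for the four, with one validated hit as a positive control. Loss from both suggests lower abundance, loss from the fraction alone suggests altered association or recovery, and no loss points back to the MS. If the core centriole proteins are also well down in the raw ratios, the knockdown centrosomes may be fragile and lost preferentially, even from pooled cells. Renormalizing may not fix that, because copurifying background needn't track yield, so purify the populations separately and, if yields differ, mix equal numbers of centrosomes before normalizing.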